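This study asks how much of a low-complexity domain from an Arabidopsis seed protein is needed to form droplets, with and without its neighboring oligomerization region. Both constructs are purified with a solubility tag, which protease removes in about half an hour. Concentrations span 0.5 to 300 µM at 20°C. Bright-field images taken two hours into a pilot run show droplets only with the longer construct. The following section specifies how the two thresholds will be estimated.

Reporting the isolated domain's threshold as "above 300 µM" could place it far too high. Such weakly interacting domains can look clear for 10–12 hours after losing their tag and then form droplets, so the pilot leaves this threshold undetermined.

Both series will be sealed immediately after protease addition, kept at 20°C, and compared at a shared endpoint no earlier than 12 hours. Since that timing is untested for this plant protein, imaging will be repeated at 24 hours and continued if droplets are reaching lower concentrations. Apparent thresholds will be reported with their incubation time.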